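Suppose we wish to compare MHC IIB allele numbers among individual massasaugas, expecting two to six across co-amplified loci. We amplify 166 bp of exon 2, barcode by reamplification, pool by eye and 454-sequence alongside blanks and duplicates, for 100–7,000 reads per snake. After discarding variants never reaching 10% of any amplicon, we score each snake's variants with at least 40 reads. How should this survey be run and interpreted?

Let's put the 40-read rule against our depth range. A snake with 100 reads can score at most two alleles, whatever it carries. Six alleles need 240 reads even if perfectly balanced, and an allele amplifying at 5% needs 800 just to average 40. So dropout is large enough to span our whole expected range.

At 7,000 reads, meanwhile, 40 is only 0.6%. Our 10% filter removes most random errors, but a variant that is real in one snake remains eligible in all. Barcode cross-talk, or chimeras recreating real alleles, could plausibly clear 0.6%. Blanks reveal only some of this, and duplicates at similar depths can agree while both are wrong.

As planned, then, allele number will rise with depth, and we shouldn't read the differences as biological. We should quantify and pool equimolar amounts, then resequence snakes below roughly 1,000 reads. We should call alleles by their proportion within each amplicon, setting the cutoff, perhaps a few percent, from independent duplicate PCRs and checking for chimeras. Finally, we subsample to a common depth and confirm that counts plateau and no longer track original depth. Snakes that remain shallow are left unscored.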